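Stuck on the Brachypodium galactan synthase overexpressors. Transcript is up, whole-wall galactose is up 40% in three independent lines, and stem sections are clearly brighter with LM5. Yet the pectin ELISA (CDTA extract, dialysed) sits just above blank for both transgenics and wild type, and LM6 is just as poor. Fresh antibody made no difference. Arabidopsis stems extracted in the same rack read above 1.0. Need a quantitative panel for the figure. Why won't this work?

Your CDTA extract probably contains very little of the galactan. In Brachypodium, galactan and arabinan tend to come out mainly in strong alkali, so probe that fraction too. Grass walls have far less pectin than Arabidopsis, and CDTA mainly releases calcium-bound homogalacturonan, leaving much of the galactan-bearing rhamnogalacturonan I in the pellet. That fits LM6 failing too, while the sections and sugar analysis, which need no extraction, both work. The other possibility is that galactan is extracted but coats poorly, as small or largely neutral pectic fragments often do.

I would run a sequential extraction on wild type and your best line. Take 10 mg of ball-milled, destarched residue through 1 ml each of 50 mM CDTA, 50 mM sodium carbonate and 4 M KOH, including 0.1% sodium borohydride in the alkaline steps. Allow two hours each for the first two and overnight for KOH. Neutralise with acetic acid, dialyse with a 3.5 kDa cutoff, and coat fivefold dilutions starting at 1:5. The series matters because abundant xylan in the KOH fraction can compete for the plastic. Probe every fraction with LM5 and LM6, and include LM11 as an extraction and coating control.

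Measure galactose in each fraction and the final pellet to tell the causes apart. If the extra galactose appears in an alkaline fraction with LM5 signal, you have your assay. If it is soluble but gives no signal, suspect coating and use an inhibition ELISA: coat with lupin or potato galactan, preincubate LM5 with your extract, and read against soluble galactan standards.

If it stays in the pellet, digest whole residue with endo-1,4-β-galactanase and quantify the released galactose and galactobiose by HPAEC-PAD against no-enzyme controls. This is linkage-specific and would make a strong panel in its own right, so go straight to it if you have the instrument and time is short.

For the figure, use at least four biological replicates per line, matched for internode and developmental stage because galactan changes as stems mature. Express results per mg of residue, using galactan equivalents for the ELISA.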